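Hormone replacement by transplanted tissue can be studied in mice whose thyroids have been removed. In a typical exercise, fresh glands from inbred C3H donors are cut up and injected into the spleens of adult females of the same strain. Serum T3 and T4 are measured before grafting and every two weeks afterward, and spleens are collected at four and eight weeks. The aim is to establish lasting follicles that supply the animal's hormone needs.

Conventional practice reduces tissue to 0.2–0.3 mm to shorten the path for oxygen, but this overlooks the injury at every cut surface. The smaller the fragment, the greater the share of it that lies in this damaged rim. Because the spleen supplies blood after approximately two days, such injury probably outweighs central hypoxia. Fragments of 0.2 mm generally fail to persist, whereas those of 0.5–0.7 mm retain their follicles.

The working rule is to keep fragments as large as safety permits. Cut each lobe in three and trim to 0.7 mm, beyond which hemorrhage becomes a concern. Inject 1.5 mg in 75–100 µL of 0.75% hyaluronic acid through a 20G needle. No further cutting is needed, as the tissue molds itself to the roughly 0.6 mm channel. Where bleeding occurs, substitute 0.5 mm fragments and a 23G needle.

Hormones should normalize by about week four, when follicles are counted at 50–75 µm intervals. Support for these sizes is limited and varies by laboratory, so check them in a small preliminary group.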